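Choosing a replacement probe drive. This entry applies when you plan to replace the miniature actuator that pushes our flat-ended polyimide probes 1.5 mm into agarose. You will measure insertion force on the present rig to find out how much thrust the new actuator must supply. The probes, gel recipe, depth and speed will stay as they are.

Explaining rising force requires local crack imaging and friction checks, because blunt tips open cones with higher force and less penetration, and results vary by lab. Here conditions are unchanged and only the load's size matters, so use it directly.

1. Record several insertions in fresh gel, because peaks vary.
2. Take the highest valid peak, since the drive must overcome it whatever its source.
3. Add the holder's load and the manufacturer's margin to prevent stalling.
4. Buy an actuator rated for that thrust at your working speed.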